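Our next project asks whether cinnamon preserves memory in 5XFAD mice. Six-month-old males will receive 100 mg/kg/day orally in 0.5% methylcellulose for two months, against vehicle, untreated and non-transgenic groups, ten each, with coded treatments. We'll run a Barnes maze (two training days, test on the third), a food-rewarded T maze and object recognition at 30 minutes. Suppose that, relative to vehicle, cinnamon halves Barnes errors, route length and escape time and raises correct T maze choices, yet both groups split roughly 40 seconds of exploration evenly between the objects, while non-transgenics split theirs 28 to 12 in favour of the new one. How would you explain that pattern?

Each score begins with learning, passes through retention and retrieval, and becomes measurable only through movement, so altered activity could masquerade as memory. In the Barnes maze, speed alone would have to double to halve escape time. Here route length also halves, leaving average speed about unchanged, and errors fall alongside it. The saving therefore comes from more direct searching. Correct T maze choices also depend little on speed, and equal object exploration argues against marked sedation or hyperactivity.

Motivation could intervene between remembering and choosing, since cinnamon might alter appetite for the T maze reward. That would not readily explain fewer errors in the Barnes maze, which uses no food. A shared improvement in spatial learning or memory explains both more simply.

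In object recognition, memory must become a preference before it becomes a number, and too little exploration could lose it along the way. However, 40 seconds is ample and matches the non-transgenic total. Those mice give a discrimination index of (28 − 12)/40 = 0.4, showing that the objects and delay work, whereas both transgenic groups score zero. A small benefit could remain hidden below the threshold for expressing a preference, but substantial rescue should have appeared.

The likeliest explanation is a task-selective benefit: cinnamon improves spatial learning and memory without detectably rescuing object recognition at 30 minutes. This is coherent because the mazes rely heavily on hippocampal circuits and repeated, reinforced training, whereas object recognition relies more on perirhinal cortex and brief, unrewarded exposure. The results support partial cognitive protection, without establishing which circuit cinnamon acts on.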